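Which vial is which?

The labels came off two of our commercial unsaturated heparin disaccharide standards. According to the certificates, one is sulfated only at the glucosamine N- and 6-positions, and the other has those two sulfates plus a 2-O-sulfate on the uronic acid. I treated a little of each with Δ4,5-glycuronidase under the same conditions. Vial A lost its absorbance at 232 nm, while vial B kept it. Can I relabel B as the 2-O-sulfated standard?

Yes, B is the 2-O-sulfated standard. Resistance misleads with 3-O-sulfated tetrasaccharides, which often escape this enzyme even when their terminal 2-position is unsulfated, and those call for Δ4,5 2-O-sulfatase. Your certificates describe ordinary disaccharides that differ only in the group that blocks cleavage. The one without it is a good glycuronidase substrate, and the loss of absorbance in A shows that the reaction worked. Label A as the disulfated standard and B as the trisulfated one, and use them as usual.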